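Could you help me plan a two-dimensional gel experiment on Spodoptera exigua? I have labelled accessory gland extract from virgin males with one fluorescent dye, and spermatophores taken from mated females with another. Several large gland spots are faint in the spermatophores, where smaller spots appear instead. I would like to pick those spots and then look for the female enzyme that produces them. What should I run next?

Taking spermatophores from mated females is customary, but it mixes both sexes' secretions, so your gels cannot say whose enzyme acted. Some small spots could even be female proteins.

Add a sample that forms outside her. Pair virgins during the dark period and ease them apart five minutes after they join. Put the male in a clean cup, where he will carry on and finish the spermatophore. Lift it off with clean forceps, snap-freeze it after a short, fixed delay, and extract with protease inhibitors. Try a few pairs first to learn how long completion takes, comparing bulb, neck and filling with natural specimens. Discard partial ones.

Run this sample against your existing two and virgin female tracts, and identify the spots by mass spectrometry. If the same fragments appear, look first for a male protease. Cleavage does occur in externally formed spermatophores, although the evidence covers only one protein, so judge each spot separately. Fragments confined to natural matings remain candidates for female involvement, provided the samples are of similar age.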